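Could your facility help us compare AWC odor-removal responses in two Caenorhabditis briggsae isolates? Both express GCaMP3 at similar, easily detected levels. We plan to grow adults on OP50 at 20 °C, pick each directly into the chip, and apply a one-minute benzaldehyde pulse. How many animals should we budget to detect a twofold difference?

Dim expression is the obvious concern in a less familiar species, but your lines are both bright enough. Before calculating numbers, we would look at what the animals experience just before measurement. Nutrition sets up states that a standard assay buffer need not erase. A cancer line kept for days in low serum can barely form colonies afterwards, even with full serum restored, through a mechanism still unknown.

Your animals will arrive having just eaten. In C. elegans, that can reduce the average AWC removal response to roughly zero. If C. briggsae behaves similarly, extra replicates would only compare two flat traces more precisely, and you might call different isolates alike.

This is only a suspicion, since even in C. elegans the effect is unexplained and inconsistent across laboratories. Please budget first for finding out whether your response requires fasting. Test each isolate after 0, 15, 30, 60 and 120 minutes on food-free plates, using at least ten fresh animals per interval and including buffer-only switches. Select the shortest interval giving reliable responses, apply it to both isolates with chip time included, and calculate your sample size from the variance at that interval.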